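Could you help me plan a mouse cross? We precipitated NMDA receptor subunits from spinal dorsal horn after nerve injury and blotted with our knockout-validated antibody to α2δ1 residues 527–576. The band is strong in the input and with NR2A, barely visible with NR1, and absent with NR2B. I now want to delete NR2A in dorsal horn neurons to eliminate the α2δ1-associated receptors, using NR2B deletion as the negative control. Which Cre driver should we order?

Hold the order until you know that NR2B really is negative. Your internal antibody can recognize input and NR2A-bound α2δ1 yet overlook other pools, possibly through differences in glycosylation, though that is unproven. The faint NR1 lane is a warning, since assembled receptors all contain NR1.

Split every reduced eluate between blots for the α2 N terminus and δ1, each with input and IgG lanes. If both signals reproducibly exceed IgG with NR2B, the association is shared and your design needs changing. Keep that control only if all probes stay negative despite good NR2B capture.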